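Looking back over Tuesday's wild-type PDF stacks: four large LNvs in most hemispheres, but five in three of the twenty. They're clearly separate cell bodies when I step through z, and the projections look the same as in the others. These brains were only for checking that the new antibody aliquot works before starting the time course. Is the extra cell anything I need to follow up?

No, that's normal variation. Large LNvs are usually described as four to five per hemisphere, so five in three of twenty is unremarkable, especially with normal projections. Note the counts and go ahead with the time course, provided the aliquot also stained the small LNvs and their dorsal terminals cleanly.

If you'll be quantifying cell body intensity, average across cells within each brain, so that an extra cell doesn't inflate the signal or your sample size.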